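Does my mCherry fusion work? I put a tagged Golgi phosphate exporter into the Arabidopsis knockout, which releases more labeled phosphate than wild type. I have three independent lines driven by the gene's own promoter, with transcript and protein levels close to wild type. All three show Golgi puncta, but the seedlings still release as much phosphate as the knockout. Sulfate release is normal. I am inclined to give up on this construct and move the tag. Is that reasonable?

Yes, score the fusion as failing to complement, and move the tag. High efflux can be misleading when a Golgi transporter is strongly overexpressed, because a little active protein can reach the plasma membrane and probably release solute there. Your three lines make normal amounts of protein, so that explanation does not apply. A working fusion at this level should have brought release back to wild type, and Golgi puncta show only where it sits. Keep the same promoter for the new construct, and include an untagged version as a positive control.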